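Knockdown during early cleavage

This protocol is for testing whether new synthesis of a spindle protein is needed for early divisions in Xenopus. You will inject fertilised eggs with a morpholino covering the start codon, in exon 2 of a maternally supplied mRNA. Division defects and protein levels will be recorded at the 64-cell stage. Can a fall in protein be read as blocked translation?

1. Consider which RNA is present. Morpholinos aimed at translation can cause exon skipping or intron retention, but they need unspliced transcripts to do so. Here the message was spliced during oogenesis, and scoring precedes the main onset of zygotic transcription.
2. Compare protein levels with control-injected siblings, to establish depletion.
3. Confirm the defect with a non-overlapping morpholino, because specificity still needs testing.
4. Omit the splicing assay, since this message has no introns left to remove. Read specific protein loss as blocked translation.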